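Taking out one function can take out a second that relies on the same parts. Today's reading gave me an example. Removing GFP's lysines should spare it from disposal when it stalls on yeast ribosomes, letting aggregates form. Yet it also becomes scarce, possibly because it folds badly, and ordinary extracts reveal none. The readout reflects the edit's side effects along with its purpose.

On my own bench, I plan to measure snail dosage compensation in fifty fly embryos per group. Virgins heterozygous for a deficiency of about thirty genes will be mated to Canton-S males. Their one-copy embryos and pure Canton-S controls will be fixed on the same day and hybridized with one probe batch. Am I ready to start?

My deficiency is the edit, and I am trusting the egg just as the yeast worker trusts the GFP. But these mothers lack a copy of thirty genes, some perhaps needed in oogenesis. The yeast signal falls, whereas snail is known to be able to rise with deficiency mothers, probably because their eggs differ. I could mistake partial compensation for complete.

So I need another cross first. I'll mate deficiency males to Canton-S virgins, giving the one-copy embryos the same maternal genotype as the controls, and run my original cross beside it. I'll bootstrap both expression ratios, report any gap, and calculate compensation from the paternal ratio R as 2R − 1.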